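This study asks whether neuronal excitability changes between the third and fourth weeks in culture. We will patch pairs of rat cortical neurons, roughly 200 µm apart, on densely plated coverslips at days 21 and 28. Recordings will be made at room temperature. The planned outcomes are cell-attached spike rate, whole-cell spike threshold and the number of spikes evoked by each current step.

Neurons near a fresh seal can remain unusually excitable for minutes, because the pipette's mechanical disturbance sends a calcium wave through the culture. This happens even with bath solution inside the pipette and leaves input resistance unchanged, so ordinary quality criteria would admit inflated firing.

At both ages, data will qualify only from 10 minutes after the pair's final seal. Any later approach resets that interval. As a precaution, the rule also covers cell-attached counts, which will precede the steps. Recovery is loosely characterized, so pilot pairs must confirm a return to pre-approach threshold and gain.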